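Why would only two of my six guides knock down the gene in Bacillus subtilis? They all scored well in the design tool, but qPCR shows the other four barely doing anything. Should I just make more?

Check which strand they target before making more. Assuming this is dCas9 CRISPRi, guides within a gene usually repress well only when they pair with the nontemplate strand, and many design tools score cutting without considering this. Your spacer should be the reverse complement of the mRNA. If the two good guides are and the other four aren't, you have your answer.

Next, look at position. Guides at the promoter or early in the transcript are the safest choices, while those upstream of the promoter often do little, and a second promoter can bypass the block. Put your qPCR amplicon downstream of all six sites, because RNA upstream of a block can persist and hide real knockdown. Include a control without reverse transcriptase, too.

If strand and position look right, sequence the four cassettes, confirm each target and its NGG PAM in your actual strain, and check for spacers that pair with the scaffold. Should the gene matter for growth, retest fresh transformants kept uninduced until the experiment, since suppressors can take over quickly.

Two independent guides with strong knockdown are enough for most purposes, so you may be able to carry straight on. Otherwise, make three or four more against the nontemplate strand near the start of the gene, and test them beside your best guide and a nontargeting control.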